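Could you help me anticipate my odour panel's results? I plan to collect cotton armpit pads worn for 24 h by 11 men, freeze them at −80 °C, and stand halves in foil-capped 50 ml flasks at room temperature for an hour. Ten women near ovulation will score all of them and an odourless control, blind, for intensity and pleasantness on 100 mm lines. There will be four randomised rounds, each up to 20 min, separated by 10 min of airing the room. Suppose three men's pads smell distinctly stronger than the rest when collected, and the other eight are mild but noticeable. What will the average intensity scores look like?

My first thought is whether forty-eight assessments could tire the raters' noses or exhaust the pads. Twelve flasks in up to 20 minutes allows as much as 100 seconds each, enough for substantial recovery from a brief sniff, and the breaks help further. A strong pad may dull the next one, but random ordering spreads that effect around. Depletion needn't cancel so neatly, because pads contain different mixtures and lose their most volatile components first. Still, the cotton holds a reservoir that replenishes the capped headspace. To erase a distinct difference, the strong pads would have to lose most of their excess odour within about two hours, whereas I would expect only modest fading.

I also wonder what separates the rated pads from those smelled at collection. They have been halved, frozen and presented below body temperature. Freezing at −80 °C preserves body odour well, and an hour is enough to thaw them and build up headspace. Cooler presentation may soften them all, but is unlikely to swap the strong and mild groups.

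I therefore expect the three strong donors to have the highest average intensities, the other eight to form a lower, overlapping cluster, and the control to score lowest. As a rough illustration, that could mean 55–75 mm, 25–45 mm and 5–15 mm respectively, depending on how the women use the line. The control will probably score slightly above zero, and the mildest pads may approach it. Later rounds may drift down a little, but the overall pattern should hold.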